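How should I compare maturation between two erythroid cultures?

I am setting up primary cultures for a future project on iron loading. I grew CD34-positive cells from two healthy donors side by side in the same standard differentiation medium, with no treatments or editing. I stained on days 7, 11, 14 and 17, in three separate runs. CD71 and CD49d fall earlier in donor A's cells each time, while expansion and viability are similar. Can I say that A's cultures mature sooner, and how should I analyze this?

Yes, the ordinary interpretation applies. These two markers can give a misleading ranking in cells with defective heme synthesis or iron loading, where both may decrease without further maturation. Your cultures are untreated cells from healthy donors in the same standard medium, so you can stage them by flow.

1. Check that the sessions are comparable. Antibody concentrations, cell numbers per stain and detector settings should match, and compensation should come from single-stain controls.

2. Remove debris, doublets and dead cells, then select glycophorin A-positive events. Report that fraction at every time point. This gate matters because nonerythroid cells can also have little CD71.

3. Plot CD49d against CD71 within that population. Use the whole time course to place early, intermediate and late gates, and apply the same boundaries to both donors.

4. Calculate the late fraction for each sample by dividing the number of events in the late gate by the number of live, single, glycophorin A-positive events. Record median marker intensities as well. If your panel includes a cell-permeant DNA dye, report enucleated cells separately.

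5. Graph the late fraction against day, showing each run. Choose a level that both donors reach and interpolate when each curve crosses it. Your samples are three or four days apart, so treat those times as approximate.

6. Subtract A's crossing time from B's within each run, and report the mean difference and its spread. The runs are your replicates, however many events you acquired.

Because you followed the cultures over time, you can make a statement about timing. If the analysis bears out the pattern, write: "Cultures from donor A reached late erythroid stages earlier than those from donor B, as assessed by CD71 and CD49d." Keep that claim to these two cell preparations, and use the curves to choose harvest days for each.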